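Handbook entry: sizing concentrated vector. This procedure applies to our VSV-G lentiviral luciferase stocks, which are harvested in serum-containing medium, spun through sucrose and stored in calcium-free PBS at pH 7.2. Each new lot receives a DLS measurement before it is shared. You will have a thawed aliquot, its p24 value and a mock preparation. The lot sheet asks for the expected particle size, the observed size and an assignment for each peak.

1. Measure aliquots both in plain PBS and with increasing serum, up to 10%, at several vector dilutions below pH 7.4. Virions cluster when serum per particle is scarce, so PBS alone can overstate their size severalfold.
2. Expect roughly 400-500 nm without serum and 60-100 nm with ample serum. This shift points to vector clusters.
3. Run matching mocks, and check that the serum-treated signal survives a 0.2 µm filter, because serum's own scattering can mimic dispersal.
4. Record both sizes with their conditions, since each describes a different state.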